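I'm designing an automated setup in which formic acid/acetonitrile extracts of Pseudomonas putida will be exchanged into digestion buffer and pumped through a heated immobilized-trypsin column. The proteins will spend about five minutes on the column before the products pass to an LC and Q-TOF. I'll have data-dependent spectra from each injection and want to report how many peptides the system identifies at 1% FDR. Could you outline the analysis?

Those five minutes with hot trypsin stand out. Comparable Gram-negative extracts, briefly microwave-digested and measured by Orbitrap, typically give twice to three times the peptides when five missed cleavages are permitted instead of two. Your column and instrument may behave differently, but a search restricted to two cannot expose sequences it never tests.

Make five your initial value, then step down through four, three and two on the same injection, locking the FDR and other parameters. Report using the higher value if it identifies substantially more peptides. Otherwise, report using two.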